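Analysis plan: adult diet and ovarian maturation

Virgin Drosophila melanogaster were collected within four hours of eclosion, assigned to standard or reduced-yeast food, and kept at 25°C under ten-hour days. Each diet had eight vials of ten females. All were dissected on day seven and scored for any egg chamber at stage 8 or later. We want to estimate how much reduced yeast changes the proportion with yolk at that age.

A single dissection date can mislead when newly eclosed females live near 11°C under short days. There, yolk incidence rises, dips around week three and rebounds unaided, so each strain's deepest arrest must be located. These flies lived at 25°C, where short days do not produce that dormancy and well-fed females should all have yolk within a week.

We will therefore analyse day seven as planned. We will calculate each vial's positive fraction and report the difference between diet means with a 95% confidence interval, treating vials as replicates.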